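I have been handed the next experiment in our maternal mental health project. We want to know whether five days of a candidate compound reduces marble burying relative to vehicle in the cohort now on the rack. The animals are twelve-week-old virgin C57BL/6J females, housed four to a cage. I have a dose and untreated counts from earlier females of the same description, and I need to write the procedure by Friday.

A burying count can fall only as far as zero, so the controls must bury enough for a decrease to show. That becomes a problem in lactating C57BL/6J mice tested beside their pups. They cover roughly one marble out of twenty, in a home cage or a new one, and the litter has to leave before a reduction becomes measurable.

My animals have never been mated. They have no pups and are not lactating, so that source of suppression is absent. Nonlactating mice tested alone often bury around half the marbles, and our earlier females are the right reference. I will use the ordinary procedure.

1. I will take the standard deviation from our existing counts and choose the decrease I need to detect. For 80% power, each group needs about 16 × (SD / decrease)² mice.
2. I will randomize mice to compound or vehicle within each housing cage, treat for five days, and keep the interval between the last dose and testing fixed.
3. Each mouse will get 30 minutes alone in a cage with 5 cm of sawdust, at a consistent time of day.
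4. I will set out 20 marbles and allow 20 minutes. Someone blind to treatment will count those at least two-thirds covered.
5. I will confirm that vehicle counts look normal for our colony, then estimate the treatment difference with a confidence interval.
6. I will compare activity and rotarod performance between groups, since a sedated mouse also buries less.

My conclusion will apply to virgin females. If the project later moves to mothers, they will need their own baseline and dose work, because limited evidence suggests that repeated low-dose citalopram can reduce burying in separated dams without affecting virgins. For Friday, the standard design answers the question we have.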